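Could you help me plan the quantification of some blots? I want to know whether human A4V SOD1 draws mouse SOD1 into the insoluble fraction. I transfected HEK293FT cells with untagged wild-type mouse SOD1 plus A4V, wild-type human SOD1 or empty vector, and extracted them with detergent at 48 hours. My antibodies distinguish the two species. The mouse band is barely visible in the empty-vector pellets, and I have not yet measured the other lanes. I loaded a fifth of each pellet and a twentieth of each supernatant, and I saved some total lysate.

A rushed analysis of such blots can credit the mutant with insoluble protein that the partner would have produced anyway. That happens with the engineered monomer F50E/G51E, which pellets about as readily as A4V after two days of overexpression in these cells. Your partner, however, is untagged wild-type protein, and it hardly pellets with empty vector. The ordinary comparison is sound, and you can make it with the samples you have.

1. Choose exposures within the linear range of detection. Measure the mouse band in each pellet and its matching supernatant on the same membrane, subtracting the local membrane background.

2. Correct for loading. Multiply each pellet signal by 5 and each supernatant signal by 20, so that both represent the whole sample.

3. Divide the corrected pellet signal by the corrected supernatant signal. This is the aggregation index. If a pellet band is too faint to quantify, report an upper limit and avoid calculating a fold change from it.

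4. Repeat the calculation for the human proteins. A4V should have a much higher index than wild type, confirming that insoluble mutant was present.

5. Run your saved lysates to check that mouse SOD1 was expressed at similar levels in the three conditions.

6. Compare the mouse index in the A4V condition with its index in each control. Treat independent transfections as your replicates, and plot every value.

If the index rises reproducibly with A4V and stays low in both controls, report that A4V shifts mouse SOD1 into the insoluble fraction. If it stays low throughout, report that you detected no recruitment under these conditions. Either conclusion applies to transient overexpression at 48 hours. You would need separate evidence of association to claim that the two proteins occupy the same aggregates, but your present question requires no change of construct or assay.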